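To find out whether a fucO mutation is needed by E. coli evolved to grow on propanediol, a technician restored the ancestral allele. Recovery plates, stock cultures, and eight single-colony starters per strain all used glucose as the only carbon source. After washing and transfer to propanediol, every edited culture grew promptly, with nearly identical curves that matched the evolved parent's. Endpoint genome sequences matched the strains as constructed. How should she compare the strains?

Fit the growth rates as usual and report the allele as dispensable under these conditions. Exponential growth gives OD(t) = OD₀ × exp(rt), so the slope of log blank-corrected OD, using natural logarithms, is r. Estimate it for each starter and report the difference between strain means with a confidence interval.

That slope can belong to newly arisen suppressors when a starter contains the test substrate and enriches them beforehand. These cells first met propanediol in the assay, and their uniform curves and unchanged genomes agree with growth of the whole inoculum. No change of starter medium is needed.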